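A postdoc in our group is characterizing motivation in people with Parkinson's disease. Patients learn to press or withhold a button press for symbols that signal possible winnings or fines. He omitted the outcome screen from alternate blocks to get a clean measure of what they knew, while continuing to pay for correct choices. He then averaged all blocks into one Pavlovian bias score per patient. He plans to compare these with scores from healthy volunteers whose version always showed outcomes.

These scores arise from two different experiences. In half the blocks, patients see what their actions achieve. In the rest, the symbols still carry value but actions have no visible effect. Healthy adults in that position tend to press less, mainly for symbols threatening fines, which can lift measured bias by over a third while overall accuracy edges upward. His averaging could therefore make a procedural difference look like a symptom.

He should recalculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from the accuracies in each block type. Only blocks with outcome screens belong in the comparison with volunteers, with the amount of practice taken into account. Giving both groups the same version would be better still.

The evidence is sparse even in healthy people and may not apply to patients. He can check by comparing his own block types, adjusting for block number and inspecting each of the four conditions. Any increase could reflect a reduced sense of control or a broad hesitancy that spares near-perfect go-to-win responses. The score cannot distinguish them.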